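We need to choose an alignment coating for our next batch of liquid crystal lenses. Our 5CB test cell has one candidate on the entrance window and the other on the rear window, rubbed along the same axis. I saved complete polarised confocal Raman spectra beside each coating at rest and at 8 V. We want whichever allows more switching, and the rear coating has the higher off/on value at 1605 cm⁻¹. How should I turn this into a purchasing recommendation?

The natural move is to buy the coating with the higher ratio, but your candidates sit at different depths. Voltage changes the refractive index, disturbing focus and collection unequally at the two windows, so the apparent winner may owe its lead to position.

Use 5CB's 625 cm⁻¹ band as a reference N for the 1605 cm⁻¹ signal S, after confirming its polarisation independence in a uniform, untwisted cell. Compute R = (S_off/N_off)/(S_on/N_on) beside each coating. Unless these differ beyond their uncertainties, reference noise included, the spectra favour neither purchase.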